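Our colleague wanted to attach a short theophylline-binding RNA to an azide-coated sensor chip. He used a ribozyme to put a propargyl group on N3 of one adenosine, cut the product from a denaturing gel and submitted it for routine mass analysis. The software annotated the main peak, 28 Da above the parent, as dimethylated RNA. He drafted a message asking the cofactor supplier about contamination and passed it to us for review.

The message should wait, because +28 Da is what a successful preparation should show at this stage. The software matched a number to a familiar modification without knowing how the RNA was handled. Once N3 is alkylated, water can add at C2 and break open the six-membered ring. The resulting formamide then deformylates, and for propargyl this appears essentially complete after a denaturing gel. What remains is an aminoimidazole with the alkyne still attached.

He can test that explanation in four steps.

First, he should replace his single target with three: +38.02 Da for the initial adduct, +56.03 after water addition and +28.03 after formyl loss. For his purified sample, the first is 10 Da too heavy and the second is 28 Da too heavy. The general rule is Δ, Δ + 18.01 and Δ − 9.98, where Δ is the mass added by alkylation. Methyl and allyl groups go only partway and can show all three.

Second, he should measure a fresh reaction before and after the gel, alongside untreated RNA. This is the most telling check. Methylation by a contaminant would already show in the crude sample, whereas ring opening with deformylation predicts +38 before the gel and +28 afterwards.

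Third, he should try a small copper-catalysed click with biotin azide. A gel shift would demonstrate the handle his chip needs, which dimethylated RNA would lack.

Fourth, if the answer is still unclear, he should digest the RNA and look for nucleoside ions in positive-mode LC-MS: m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the unopened adduct. Any lasting 306.12 peak should be compared with N1, N6 and 2′-O standards by retention time. UV alone may show only less adenosine, since the product apparently absorbs little at 260 nm and can run with guanosine.

The pathway is inferred, and its speed and trigger during purification are unsettled. If he switches cleanup methods, he should keep all three masses in the search.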